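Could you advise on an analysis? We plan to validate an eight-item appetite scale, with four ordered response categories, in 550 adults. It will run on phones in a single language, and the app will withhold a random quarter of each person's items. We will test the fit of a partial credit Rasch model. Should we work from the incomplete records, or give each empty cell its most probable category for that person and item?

People with poor appetite skipping awkward questions would be the usual worry, but your gaps are assigned by the app, so they say nothing about the respondent.

I would look instead at where the tested values come from. Under your second option, a quarter would be calculated from the rest. A fit test asks whether outcomes occur in the predicted proportions, including the less likely ones. Always choosing the favourite gives it every filled cell, however narrow its lead.

If "sometimes" leads with a probability of 0.4 for certain respondents, it will take all their blanks instead of four in ten. I would expect the test to see too much regularity and report misfit, tempting you to drop good items or merge useful categories.

Work from the incomplete records, fitting by marginal maximum likelihood. On short yes/no scales with this much missing, filling in the likeliest Rasch answer makes the Q1 fit test reject a true model most of the time. Neither random missingness nor refitting protects against it, whereas analysing only observed answers stays much closer to the nominal rate.

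For eight ordinal items and your particular test, that is a suspicion, and I can't give you its size. Before removing any item, simulate complete datasets from your fitted model, withhold two answers per person, and run both analyses. Compare their rejection rates with that of the undeleted data, which should be near 5% for a 5% test.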